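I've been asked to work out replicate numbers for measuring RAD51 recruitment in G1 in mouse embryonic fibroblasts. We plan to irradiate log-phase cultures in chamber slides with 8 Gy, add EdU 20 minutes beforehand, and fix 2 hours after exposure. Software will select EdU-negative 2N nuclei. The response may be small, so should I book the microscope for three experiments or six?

Before counting repeats, I need to know what I'd be repeating. We assign each cell its category two hours after treating it. If members of a strongly responding group can move into a weakly responding one during that wait, the weak group looks better than it is, and does so in every replicate.

My possible migrants are cells hit in G2 or mitosis. Each that divides gives me two damaged 2N nuclei, unlabelled because their DNA was copied before the EdU arrived. Shams have no radiation damage to pass on, so subtraction won't help. This probably happens in human fibroblasts. In mouse cells it's only a suspicion, but six repeats could give me a very precise estimate of a G1 response that doesn't exist.

G1 at fixation needn't mean G1 at exposure, so the extra microscope time goes to cultures that can't divide. First I'll titrate nocodazole around 50 ng/mL, seeking the lowest concentration at which shams accumulate mitoses without anaphases or telophases. Then I'll run sham and irradiated slides, each with drug or vehicle from 1 hour before exposure until fixation, checking that S/G2 foci survive the drug. I'll book three experiments, with about 200 G1 nuclei in each of those four sets.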